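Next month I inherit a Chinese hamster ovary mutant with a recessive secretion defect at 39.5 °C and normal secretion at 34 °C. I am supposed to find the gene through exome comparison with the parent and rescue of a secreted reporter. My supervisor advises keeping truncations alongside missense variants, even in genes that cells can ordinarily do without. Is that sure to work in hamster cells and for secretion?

Yes, it will stop me from discarding a causal truncation just because of its class, and it costs me no missense candidates. Without it, a gene that is wholly lost and needed only in the heat would never reach the rescue plates. Demanding essentiality at 37 °C could remove that gene too.

It does not promise that my mutant is a null, or that I will find the gene. Temperature sensitivity through complete loss is established for DIAPH3 in dividing mouse FM3A cells, which gives me no frequency for hamster secretion mutants.

I will keep both classes when homozygous and absent from the parent, then shortlist across the whole secretory pathway without guessing the exact transport step. Each wild-type cDNA gets an empty-vector comparison at 34 °C and 39.5 °C. Expressed constructs that do nothing move down the list.

If one rescues a truncation, I will blot both lines at 34 °C with an antibody against the upstream region. No protein would suggest a null, while a fragment could itself be heat-sensitive. Then I will make the knockout in cool-grown parental cells, and call loss sufficient only if it gives a warm secretion defect that cDNA corrects.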